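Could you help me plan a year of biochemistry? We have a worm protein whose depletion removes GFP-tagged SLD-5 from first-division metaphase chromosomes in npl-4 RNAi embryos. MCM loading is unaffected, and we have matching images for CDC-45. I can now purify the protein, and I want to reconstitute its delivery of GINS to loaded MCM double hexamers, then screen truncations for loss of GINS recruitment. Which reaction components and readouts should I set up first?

Spend a few weeks establishing which reaction to reconstitute. Your metaphase images would look the same if the protein activated helicases that were already built. SLD-2 depletion, for example, permits GINS recruitment yet leaves little CMG in mitosis. If yours behaves similarly, every truncation could pass a recruitment assay, however defective it was.

First, drop the npl-4 RNAi and deplete your protein in worms with tagged SLD-5 and histone. Run untreated animals alongside, with dnsn-1 RNAi as the assembly reference and an mcm-10 deletion as the slow-activation reference.

Second, find the female pronucleus by the polar body and record from the end of meiosis II, well before migration, until its chromosomes disperse. Unwinding drives that dispersal, so both defects prolong condensation and give you time to see what is bound.

Third, measure the delay and the SLD-5 signal on chromosomes relative to nucleoplasm, judging both against the references. This is the deciding measurement. Compact chromosomes lacking SLD-5 indicate an assembly defect, as long as nuclear SLD-5 and licensing are normal. Compact chromosomes that hold SLD-5 suggest an activation defect, and they should hold CDC-45 as well. If nothing changes, verify the knockdown and repeat without MCM-10 to expose redundancy.

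Fourth, test any activation result further. Expect less early EdU labeling, although assembly failure also lowers it. A strong block should give no TIM-1 buildup and few RPA foci compared with rnr-1 RNAi. Ask whether your protein needs CDC-45 or GINS to bind chromatin, as known activators do.

Finally, choose the biochemistry. If SLD-5 never arrives, develop your recruitment assay with loaded MCM, CDC-45, GINS and the other assembly requirements, remembering that a second role in activation remains possible. If SLD-5 lingers, aim to start from assembled, inactive CMG and score your truncations by DNA unwinding.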